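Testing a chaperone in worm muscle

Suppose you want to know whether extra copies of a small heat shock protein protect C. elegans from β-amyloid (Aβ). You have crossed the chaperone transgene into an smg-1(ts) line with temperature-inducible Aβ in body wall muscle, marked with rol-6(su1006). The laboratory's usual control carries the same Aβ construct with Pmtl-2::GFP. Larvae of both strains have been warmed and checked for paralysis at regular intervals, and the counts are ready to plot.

These counts cannot isolate the chaperone's effect. Although Rollers already move abnormally, they paralyze later than worms carrying the same Aβ construct with the intestinal GFP marker. Even a useless chaperone could look protective. The proper reference shares the test strain's marker and smg-1 background, so use the parental Roller line expressing wild-type Aβ. Rollers without Aβ provide no baseline for Aβ-induced paralysis.

Shift synchronized third-stage larvae from 16°C to 25°C. Score every two hours, beginning 12 to 18 hours later as a pilot indicates. Use three populations per genotype, totaling over 100 worms, in each of at least three runs. Plot the fraction not paralyzed and find the time to 50% paralysis, T50. Within each run, calculate:

Effect = T50(chaperone Roller) − T50(parental Roller).

A consistently positive value suggests protection. Reduced expression can also delay paralysis, so immunoblot for Aβ about 24 hours after upshift, summing the whole lane and normalizing to loading.

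The Roller delay is unexplained, and evidence for it is limited. Where possible, confirm the chaperone's effect in a pair of GFP strains.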